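A cell biologist would expect a "transfer-deficient" ATG2A mutant to lack only its ability to move lipids. Yet sparse evidence suggests that some also struggle to hold membranes together, so their failure overstates the case that transfer is required.

An enzymologist can be caught similarly. Replacing one cysteine in bacterially produced AMPK also eliminates a phosphate that steadies its drug pocket, possibly because oxidation of that cysteine drives self-phosphorylation. A working enzyme then seems drug-insensitive. Both changes take away something extra that nobody ordered.

Surgical users should bear this in mind with plans like the following.

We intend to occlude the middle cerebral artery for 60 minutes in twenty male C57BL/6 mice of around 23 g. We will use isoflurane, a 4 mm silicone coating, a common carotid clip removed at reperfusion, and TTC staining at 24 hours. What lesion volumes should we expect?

The clip and long coating, like those mutations, can take away something extra: flow through the posterior cerebral artery. About half of these mice lack its basilar connection, and even temporary clipping can infarct their hippocampus and thalamus. You may see some lesions near 70 mm³ and others near 140 mm³, with a mean that overstates the intended injury.

To confine the damage, omit the clip and keep the common carotid open, entering by the external carotid stump. Shorten the coating to 1.5 mm, and temporarily tie the pterygopalatine artery so that cortical flow still falls by over 80%. Experience elsewhere is mixed, so check posterior sections in a pilot and base your expected volumes on those brains.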